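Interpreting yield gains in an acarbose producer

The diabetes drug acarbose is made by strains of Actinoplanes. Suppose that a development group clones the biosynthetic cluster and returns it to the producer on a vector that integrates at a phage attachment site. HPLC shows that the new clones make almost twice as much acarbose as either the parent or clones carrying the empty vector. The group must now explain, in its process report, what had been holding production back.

A report blaming too few gene copies could credit the wrong cause. The added cluster also has a new chromosomal neighborhood, which may favor its expression. An empty vector cannot reveal this, and even an exact doubling does not exclude it.

The deciding strain carries one cluster, at the new site only. Delete the native cluster, including the regulatory and resistance genes carried on the construct, and confirm that production stops. Integrate the same parent-derived construct, then verify copy number and location in all strains. Ferment several independent clones of each type together with the parent.

Let E be the empty-vector titer, R the relocated single-copy titer, and D the two-copy titer. Then R − E measures relocation, and D − R measures the benefit of also having the native copy. Dosage is supported when R matches E and D exceeds both. When R matches D, relocation suffices, although precursor supply may cap both. An intermediate R suggests that both contribute.

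Evidence for such position effects in native producers is limited and mixed, and comes from Streptomyces. Relocation may give no gain in Actinoplanes, so test it directly.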